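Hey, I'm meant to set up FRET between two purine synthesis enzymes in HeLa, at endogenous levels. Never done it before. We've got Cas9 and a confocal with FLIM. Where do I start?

Start with a transfection pilot before making knock-ins. FRET needs fluorophores within about 10 nm, so even enzymes sharing a purinosome may give no signal.

1. Use mEGFP as donor and mCherry as acceptor, putting the donor on the less abundant enzyme. HaloTag with a bright dye is a good alternative acceptor if maturation limits you.
2. Establish FLIM with donor alone, a linked donor and acceptor, and donor with free acceptor. Use pulsed excitation near 488 nm and expect roughly 2.4 to 2.6 ns for donor alone, with a clear drop in the linked control.
3. Test both termini of each enzyme at low expression. Compare normal medium with purine depleted medium made with dialysed serum, which promotes purinosomes.
4. Knock in the best donor fusion using Cas9 ribonucleoprotein and 500 to 800 bp homology arms. Sort, verify by sequencing and western blot, then add the acceptor, keeping the donor line as your control.
5. Compare growth of untagged, both single tagged and double tagged lines over several passages without purines, with and without added hypoxanthine. Many pairs are fine, but two tolerated tags can together impair an enzyme assembly, even away from known contacts. If only the double needs hypoxanthine, move or change a tag and retest. HeLa often retains untagged alleles, which can mask a defective fusion, so use fully tagged clones.
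6. Image live at 37°C without phenol red, pooling pixels to get at least 1,000 photons per decay. Include untagged cells, since autofluorescence can mimic FRET.

Allow three to four months. If the pilot is negative, try proximity ligation, which tolerates greater separation but needs fixed cells.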